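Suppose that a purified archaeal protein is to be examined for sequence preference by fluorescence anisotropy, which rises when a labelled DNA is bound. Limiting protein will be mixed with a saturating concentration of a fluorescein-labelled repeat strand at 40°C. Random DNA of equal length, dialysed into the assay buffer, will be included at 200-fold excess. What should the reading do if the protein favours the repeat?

Salt carried in with the competitor is the obvious concern, but dialysis has dealt with it. More important is that one component increases enormously while the partner it shares with another stays constant. Under such conditions, the minority user is squeezed out. Enzymes tethered to yeast fat droplets offer a comparison: two that each improve production can do worse together than the better one alone, probably for lack of room.

Here the room is the protein's binding capacity, and random DNA is the second occupant. If it binds twenty times more weakly than the probe, simple competition leaves 1/(1 + 200/20), or about 9%, of the binding signal. Anisotropy should fall almost to the free-probe value, inviting a verdict of no preference.

In gel shifts, strongly selective proteins can be competed away by 100-fold random DNA, and the labelled strand need not be their best target. Both possibilities should be checked on this instrument too. Prepare labelled versions of each repeat strand, the duplex and scrambles matched for length and composition. Keep each well below its dissociation constant, omit competitor, and titrate protein in twofold steps through saturation. Compare the apparent constants, giving only a lower bound where binding is too weak to fit.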